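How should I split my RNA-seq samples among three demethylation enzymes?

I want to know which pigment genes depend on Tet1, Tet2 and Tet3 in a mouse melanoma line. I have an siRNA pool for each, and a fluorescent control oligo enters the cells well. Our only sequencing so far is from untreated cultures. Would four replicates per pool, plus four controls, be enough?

Best answer: You could end up calling off-target changes the targets of an enzyme your cells never made. Cancer lines can lack widespread regulators. Human HepG2 has almost no NSD1 mRNA, about 1% of TBP or less, despite published knockout phenotypes.

In your untreated data, divide each Tet's abundance by the protein-coding total and multiply by a million. Compare with Tbp, and distrust values below about 1. Then run RT-qPCR and westerns on your own stock beside cells that express each enzyme. Divide the libraries among the targets you can detect.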